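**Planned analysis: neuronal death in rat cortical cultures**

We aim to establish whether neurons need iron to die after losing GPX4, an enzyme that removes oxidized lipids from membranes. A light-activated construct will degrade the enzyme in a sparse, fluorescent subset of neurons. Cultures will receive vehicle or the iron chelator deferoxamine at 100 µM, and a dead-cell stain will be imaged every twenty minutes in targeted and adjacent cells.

We will include a third arm with the membrane-permeable chelator 2,2′-bipyridyl at 100 µM. After light-driven GPX4 loss in HeLa cells, it protects targeted and adjacent cells, while 100 µM deferoxamine protects only adjacent ones. Should neurons behave similarly, deferoxamine alone would conceal an iron requirement. Because findings vary among laboratories, we will compare the chelators directly in our cultures, with unlit toxicity controls. Targeted neurons will be mapped before illumination and scored apart from their neighbors. If deferoxamine fails but bipyridyl rescues, we will not classify the death as iron independent.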